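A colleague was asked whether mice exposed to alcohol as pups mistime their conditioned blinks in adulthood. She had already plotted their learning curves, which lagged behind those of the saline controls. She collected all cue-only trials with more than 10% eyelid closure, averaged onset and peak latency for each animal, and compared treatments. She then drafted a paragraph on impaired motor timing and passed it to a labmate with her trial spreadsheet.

The draft's claim is premature. A 10% criterion lets random lid twitches through, and animals that learn less contribute proportionally more of them. That alone can shift both latencies.

She should return to the individual trials and draw amplitude against latency by treatment, looking for tiny events strewn across the window. Her headline analysis for both onset and peak should become `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, with raw amplitudes that overlap between treatments. A delay remaining among large blinks of matching size would support her paragraph. The unadjusted comparison should stay too, as adjustment can conceal real effects.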